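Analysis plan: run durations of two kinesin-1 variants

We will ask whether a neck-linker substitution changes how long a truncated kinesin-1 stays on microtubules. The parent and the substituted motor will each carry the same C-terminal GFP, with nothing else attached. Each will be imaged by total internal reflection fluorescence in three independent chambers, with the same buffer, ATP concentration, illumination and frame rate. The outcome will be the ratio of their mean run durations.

The variants will be compared directly, with the parent as the only reference.

A second reference is needed when runs with cargo are to stand in for runs without it, or the reverse. One truncated kinesin-1, at least, stays on its track around half again as long when 3 kb of DNA trails freely behind it, although the exact gain is uncertain. Experiments that use such DNA should measure both kinds of run in the same movies and, unless they agree, express force effects against both. Here each motor carries only the same GFP, and the question concerns the motors in that state.

1. Score both variants with identical rules and one minimum duration.
2. Fit each distribution with an exponential that accounts for this minimum, treating runs cut short by the microtubule end or the last frame as censored.
3. Check that bleaching is slow compared with detachment.
4. Bootstrap the ratio of fitted means, and inspect agreement among chambers.

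We will report that single ratio and its 95% interval as the effect of the substitution.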